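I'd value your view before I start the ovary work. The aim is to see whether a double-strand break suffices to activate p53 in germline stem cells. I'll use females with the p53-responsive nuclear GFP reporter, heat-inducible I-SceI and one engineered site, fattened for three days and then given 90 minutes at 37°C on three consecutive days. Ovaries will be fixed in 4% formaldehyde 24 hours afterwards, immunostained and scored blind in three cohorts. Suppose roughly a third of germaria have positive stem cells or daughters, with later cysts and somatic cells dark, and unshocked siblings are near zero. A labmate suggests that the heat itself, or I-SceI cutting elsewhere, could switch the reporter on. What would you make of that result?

Let's start with what we're borrowing. I-SceI comes from yeast, and using it to make one defined break relies on the host genome lacking its 18-base site. An exact match is expected roughly once in 70 billion bases, and the fly has about 180 million. The enzyme tolerates some mismatches, but such sites are generally cut poorly, and it is routinely used for fly gene targeting. We would need stray cuts in a large share of germaria to explain the result, which seems unlikely.

Heat induction relies on the tissue responding and then recovering. The germarium does both, and 37°C pulses are routine for inducing clones there. Could heat alone activate p53? Our unshocked siblings can't tell us, and neither can the dark somatic cells, since stem cells might simply be more responsive to any trigger. But fly p53 responds chiefly to genome damage, and these pulses should cause little compared with an efficient nuclease recutting its target. Heat would have to take us from near zero to a third, visible a day later. A small background is more plausible.

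So I'd read the result as good evidence that cutting at one site suffices to activate p53, selectively in stem cells and their daughters. We should say one site, because it may be cut repeatedly and on both sister chromatids. Go ahead, and shock siblings carrying the reporter and I-SceI but no site alongside. That tests both of your labmate's suggestions at once, and I'd expect them to stay near baseline.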